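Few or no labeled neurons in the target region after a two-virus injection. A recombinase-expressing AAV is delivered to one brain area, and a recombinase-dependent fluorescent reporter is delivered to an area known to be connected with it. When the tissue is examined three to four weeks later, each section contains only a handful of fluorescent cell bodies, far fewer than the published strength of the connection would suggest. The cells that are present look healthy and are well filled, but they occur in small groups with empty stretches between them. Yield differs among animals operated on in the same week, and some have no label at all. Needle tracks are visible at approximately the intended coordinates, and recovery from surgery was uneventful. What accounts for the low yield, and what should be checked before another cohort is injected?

The likeliest cause is that too little recombinase virus reaches the connected cells. Assuming this is anterograde transsynaptic tracing, transfer is inefficient and steeply dose dependent, so a marginal dose gives a few cells in some animals and none in others. The well-filled cells suggest that the reporter works.

Check these in order:

- The serotype or titer may be inadequate. Use AAV1 with a strong promoter such as hSyn, undiluted at about 1 × 10^13 vg/mL or higher, from a fresh aliquot. Cre generally yields more cells than Flp.
- The reporter may miss the terminal field. Projections are often topographic, so two plausible tracks can serve poorly matched territories, which would also explain the clusters. Map the axons with a constitutive fluorescent AAV and center the reporter on the densest patch.
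- Delivery may have failed, especially in the blank animals, since a track only shows where the needle went. Watch the meniscus move, inject 100 to 300 nL at 30 to 50 nL/min, and wait 10 minutes before withdrawing.
- Dim cells may be going uncounted. Immunostain spare sections for the fluorophore, which is worth doing now because it needs no new animals.

To separate these, inject three or four animals using a differently colored constitutive marker at each site. Weak source expression indicates poor delivery, while axons lying outside the reporter injection indicate a mismatch. If you use Cre in mice, also inject two Ai14 animals with the source virus alone. Plentiful target cells implicate the second injection, whereas sparse cells despite a good source site implicate transfer.

If transfer stays poor with a fresh, high-titer lot, the pathway may be unsuitable, as neuromodulatory projections often are. Optogenetic stimulation with slice recording is then a better test of connectivity. If the reporter area instead projects to the recombinase site, switch to AAVretro. Even successful tracing labels only a fraction of connected cells, so judge the pilot by consistency between animals.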